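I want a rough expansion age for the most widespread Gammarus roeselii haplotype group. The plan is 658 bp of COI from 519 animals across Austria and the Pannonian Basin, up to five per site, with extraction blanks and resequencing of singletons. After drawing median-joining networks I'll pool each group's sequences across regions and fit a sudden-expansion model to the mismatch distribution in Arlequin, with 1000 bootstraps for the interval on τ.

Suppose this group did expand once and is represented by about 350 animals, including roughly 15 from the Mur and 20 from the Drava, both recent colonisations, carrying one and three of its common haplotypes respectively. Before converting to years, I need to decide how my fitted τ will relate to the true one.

If your τ turned out wrong despite clean blanks and confirmed singletons, I would look first at pooling, because those controls check the sequences and cannot see population structure. Founder populations add identical pairs, which can raise the zero class and distort the fit.

Here the numbers are small. Your 350 animals give about 61,000 pairs. The Mur contributes 105 identical pairs and the Drava perhaps 60–90, together about 0.3%. Even all pairs among those 35 animals make up only 1%. Their comparisons with the other animals account for about 18%, but because they carry common haplotypes from the same expansion, those distances still reflect that event. If these are central haplotypes, the mean would fall slightly, by roughly 5–10% at most. Founder populations would need to be a much larger share of the sample to create or seriously move the peak.

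Relatedness within sites is similarly invisible to your controls, but five animals per site gives at most about 700 within-site pairs, again around 1%. That cap protects you well.

The other unchecked step is the conversion to years. A correct τ can give a wrong age if the substitution rate is unsuitable, and rates calibrated on old splits tend to overestimate recent ages. That could plausibly matter by twofold or more, although it leaves τ itself untouched.

You can treat your fitted τ as an approximately correct estimate of the true one, with any pooling bias probably slightly downward and well inside the bootstrap interval. I would apply no correction, and refitting without the Mur and Drava should change little. Convert with t = τ/(2 × 658 × μ), where μ is the per-lineage rate per site per year, or half the pairwise divergence rate, and carry both the τ interval and a range of rates into the age.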